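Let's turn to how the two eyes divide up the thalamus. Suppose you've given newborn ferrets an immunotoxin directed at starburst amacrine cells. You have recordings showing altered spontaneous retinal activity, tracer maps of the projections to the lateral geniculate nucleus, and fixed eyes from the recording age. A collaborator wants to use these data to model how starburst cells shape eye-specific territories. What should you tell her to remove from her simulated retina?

Most people would check that the antibody stains only starbursts, count those cells, their neighbors and the ganglion cells, and tell her to delete the measured fraction of starbursts. But staining tells you where an antibody sticks in fixed tissue. Death depends on which living cells take it up and how vulnerable they are. You can lose most of the starbursts and just as large a share of the horizontal cells, in a different layer, while most ganglion cells survive and the photoreceptors look fine. Her model would then assign two missing populations' effects to one.

So begin with vertical sections, which show you the full depth and stretch your tissue across several stains. Take treated and control samples at the same eccentricity and at the recording age.

Use ChAT for starbursts. Now comes the choice that matters most: your second stain must reveal horizontal cells. In ferret, calretinin gives you types A and B plus some ganglion cells, and calbindin gives you type A plus some amacrine cells. In another species, work out those patterns in controls first. Add Brn3a for ganglion cells, and measure thickness with DAPI.

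Next, count each class on its own, by shape and position. You'll find horizontal cells along the outer margin of the inner nuclear layer. Using cells per millimeter, with animals as your replicates, divide treated density by control density and subtract from one. Compare each answer with the starburst value. With only a few animals, losing a quarter of a population can miss significance, so don't call that sparing. Confirm anything unexpected with a second marker, because fading expression can resemble death.

We have little evidence on how general this horizontal cell loss is, and its mechanism and effect on activity are unsettled. Your own counts must guide you. If the lesion is mixed, she can still model how disrupted retinal circuitry affects the thalamus. A starburst-specific model needs a separate, more selective manipulation.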